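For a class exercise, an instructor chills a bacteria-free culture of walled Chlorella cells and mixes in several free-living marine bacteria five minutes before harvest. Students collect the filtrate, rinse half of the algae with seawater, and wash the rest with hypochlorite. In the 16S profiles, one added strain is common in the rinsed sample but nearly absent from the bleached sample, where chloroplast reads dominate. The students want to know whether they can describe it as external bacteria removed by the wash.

The bacteria met the algae only five minutes before harvest, in the cold. Walled Chlorella does not engulf bacteria, and this culture had none beforehand.

To see why that matters, let E and I be a taxon's external and internal 16S copies after rinsing. Let e and i be the proportions of each that remain detectable after bleaching. Then:

Rinsed copies = E + I

Bleached copies = eE + iI

Sequencing reports each sum as a share of all amplified copies in its sample.

In an established association, I is unknown. A steep decline could mean that I is zero, that an extracellular stage makes E much larger than I, or that bleach reaches internal DNA and makes i small. An endosymbiont can thus drop from around a third of reads to below 5%, so a depleted taxon's location would stay unresolved until imaging.

Here the preparation fixes I at zero. The sums reduce to E and eE, so any copies lost were external. The students can report both percentages and describe the strain as external and depleted by washing.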